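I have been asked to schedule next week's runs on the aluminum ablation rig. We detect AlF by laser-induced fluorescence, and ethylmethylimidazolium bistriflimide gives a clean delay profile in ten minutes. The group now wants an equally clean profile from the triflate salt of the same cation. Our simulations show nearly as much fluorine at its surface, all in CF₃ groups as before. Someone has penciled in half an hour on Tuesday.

First I need a signal ratio measured for triflate itself. The working value is 0.07–0.10 of bistriflimide with the same cation. Scaling by simulated exposure would put me about tenfold too high, because similarly exposed CF₃ groups can give very different yields on different anions. Competing reactions or loss of AlF are probably responsible, though the mechanism is unproven.

I will plan on r = 0.07. Equal signal-to-noise takes 1/r times as long if signal shot noise dominates, so ten minutes becomes about 2.4 hours. If background dominates, the factor is 1/r², giving 34 hours. Tuesday's slot will not do, and I must check the background before rebooking.

I will start near 42 J/cm² at 532 nm, since triflate may be unquantifiable at low fluence. I will alternate it with bistriflimide at that same setting and integrate over delay, stopping before wall-scattered AlF returns. The starting ratio comes from one apparatus, so my first pair of runs will update both r and the reference time.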